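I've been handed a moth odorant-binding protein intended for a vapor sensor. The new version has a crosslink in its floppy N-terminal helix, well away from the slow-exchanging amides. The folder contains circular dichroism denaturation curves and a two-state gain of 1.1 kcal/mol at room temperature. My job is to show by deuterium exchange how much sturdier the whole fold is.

My first thought is sixfold slowing, from exp(ΔΔG/RT). But ellipticity counts that floppy helix too, and pinning it could shift the curve while the core opens as often as ever. I'll call sixfold a likely ceiling and prepare for a ratio near one. Both versions get identical time points around the original's core half-life, plus early ones for bigger effects near the crosslink. Precedent is slim, so I'll add late points too. Assuming fast reclosing, I'll report RT ln(k_original/k_new) as the global gain, using only the most protected amides.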